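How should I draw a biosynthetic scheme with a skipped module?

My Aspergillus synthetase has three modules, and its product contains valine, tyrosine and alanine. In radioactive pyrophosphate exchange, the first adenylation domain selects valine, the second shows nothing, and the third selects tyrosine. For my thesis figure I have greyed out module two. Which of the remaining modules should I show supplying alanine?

Module two may supply it. Exchange detects adenylation running backwards, so a functional domain can score zero. Before drawing a skip, retest your full panel by hydroxylamine trapping, which reports forward activation. Include 150 mM hydroxylamine in overnight reactions with ATP and magnesium, develop with acidic ferric chloride, centrifuge, and compare absorbance at 540 nm with no-enzyme and no-amino-acid controls.

If alanine wins, look for a 71 Da gain on the phosphopantetheinylated module. Supply only about two equivalents of alanine and ATP, because repeated attachment can hide that peak. Then draw your scheme.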